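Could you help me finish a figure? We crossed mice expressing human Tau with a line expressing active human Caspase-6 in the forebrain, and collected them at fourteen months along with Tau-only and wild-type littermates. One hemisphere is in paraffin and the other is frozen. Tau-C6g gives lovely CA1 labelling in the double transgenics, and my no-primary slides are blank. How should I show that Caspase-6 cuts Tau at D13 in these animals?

Build the figure on a denaturing western blot of the frozen hemispheres. In paraffin, Tau-C6g also labels wild-type brain, which lacks its epitope, so an unknown target could explain all your CA1 signal. Omitting the primary cannot test what the primary binds.

First make a standard by digesting about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours, keeping some undigested. For a brain control, heat Tau-only lysate at 95°C for five minutes, spin, acetone-precipitate the supernatant, and digest 100 µg likewise in caspase buffer.

Run these beside 20 µg of RIPA lysate from each mouse. Use a Tau-C6g dilution that detects only the digested recombinant protein, followed by a light-chain-specific secondary.

A Tau-sized band counts if wild-type brain and undigested Tau lack it. Crediting Caspase-6 also requires an increase over Tau-only littermates. Call an empty lane inconclusive, especially if the digested brain control is blank. This antibody can miss cleaved brain Tau, and detection in vivo remains unproven.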